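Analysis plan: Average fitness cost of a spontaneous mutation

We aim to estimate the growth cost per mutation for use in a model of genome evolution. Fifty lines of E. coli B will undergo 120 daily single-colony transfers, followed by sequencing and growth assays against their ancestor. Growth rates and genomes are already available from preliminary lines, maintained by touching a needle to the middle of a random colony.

Eligible lines. The main estimate will use only lines propagated from fully mixed colonies. Repeated sampling of the middle selects for slower, more stress-resistant descendants, so it would make the typical mutation appear too costly. Rim sampling would make it appear too mild.

At each new transfer, we will therefore harvest the entire 24-hour colony lying isolated nearest a previously drawn mark, vortex it to uniformity in 1 mL of sterile phosphate-buffered saline, and immediately spread a dilution.

Preliminary lines. These will be identified as center-picked and analyzed apart. The genetic basis of the positional effect and its size in our strain are unknown, so we will apply no numerical adjustment. We will compare their heat and ethanol survival with the ancestor's.

Estimation. Cost per mutation will equal the mean proportional loss of growth rate divided by the mean number of sequenced mutations per line. Rates will be given per generation, using log₂N generations per transfer, where N is the viable count per colony. Because competition during colony growth persists despite mixing, we will gauge its influence by simulating our transfer schedule.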